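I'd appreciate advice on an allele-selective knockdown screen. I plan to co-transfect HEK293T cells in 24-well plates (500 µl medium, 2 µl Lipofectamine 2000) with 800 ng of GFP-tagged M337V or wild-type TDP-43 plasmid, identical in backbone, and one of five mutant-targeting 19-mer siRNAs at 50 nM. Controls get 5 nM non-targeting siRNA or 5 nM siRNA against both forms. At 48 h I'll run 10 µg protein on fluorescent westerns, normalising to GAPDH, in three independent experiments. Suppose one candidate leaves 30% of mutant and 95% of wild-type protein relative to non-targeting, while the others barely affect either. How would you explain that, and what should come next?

My first thought is that the candidates are at ten times the control dose, so they might compete with plasmid for Lipofectamine. At 50 nM, each well contains roughly 330 ng of siRNA, against 33 ng in controls, alongside 800 ng of plasmid. That could affect delivery, and GAPDH would not correct for it.

But could it remove 70% of the mutant protein? Poorer delivery should affect the nearly identical wild-type plasmid just as much, yet that stays at 95%. The other four siRNAs add the same load and barely affect either construct. Those comparisons show that any delivery penalty is small here. Toxicity peculiar to this sequence should likewise lower both proteins, so I don't find that convincing either.

I would read this as real allele-selective silencing: the guide pairs fully with M337V RNA, while its mismatch with wild type falls where it strongly impairs Argonaute cleavage. The other candidates probably load poorly or cleave inefficiently. Next I would titrate the winner from about 0.5 to 50 nM with dose-matched non-targeting controls, confirm the effect on RNA, and check that endogenous TDP-43 is spared. Then I would test heterozygous M337V cells with an allele-specific RNA assay, to establish selectivity at natural expression levels.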